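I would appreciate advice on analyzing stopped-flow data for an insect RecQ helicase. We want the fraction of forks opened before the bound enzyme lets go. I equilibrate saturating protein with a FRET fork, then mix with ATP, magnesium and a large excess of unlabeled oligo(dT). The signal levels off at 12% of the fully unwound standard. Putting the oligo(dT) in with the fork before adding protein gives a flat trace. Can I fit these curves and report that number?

A hasty write-up would call 12% the most this helicase can unwind, whereas you have measured the yield from one binding event. That is the quantity you wanted, so fit it and report it.

Starting with ATP deserves suspicion when a multiple-turnover reaction stalls low, because preincubating enzyme with ATP and starting with DNA can sometimes raise the yield considerably. Your oligo(dT), however, arrives with the ATP and captures free or dissociated protein. This is a single-turnover measurement, for which preloading is required and a small amplitude is unsurprising. Reversing the additions would remove the very complexes you are studying. Your flat control shows that the trap works.

Keep the protocol. Subtract a no-ATP baseline, normalize to your unwound standard and fit F(t) = A[1 − exp(−kt)]. Add a second phase only if the residuals require it, and use a stepping model if there is a clear lag. Repeat with independent loadings to estimate uncertainty. Present A as the single-turnover amplitude of preformed complexes, giving the fork dimensions, temperature and trap concentration.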